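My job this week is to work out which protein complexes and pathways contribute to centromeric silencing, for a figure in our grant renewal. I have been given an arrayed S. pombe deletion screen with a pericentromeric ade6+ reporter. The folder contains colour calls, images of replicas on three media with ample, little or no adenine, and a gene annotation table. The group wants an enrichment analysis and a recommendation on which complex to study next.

Any enrichment I report depends on the genes I put in. If I use every white or pink strain, the pinks will probably dominate, and I could end up recommending a pathway that merely alters pigment. That explanation for pinkness is unproven, but I do expect known silencing genes to be only about a quarter as frequent among pinks as among moderate growers.

So I will first define hits from the no-adenine images. I will label growth strong, moderate, slightly raised or wild type, and use all the strong and moderate strains. I won't intersect that set with the colour calls or top it up from them.

The rule rests on slim evidence, so I will tabulate known genes over total strains for every class of both readouts, widening the set if known genes persist lower down.

Then I can test each complex by Fisher's exact test, using all scored deletions as background and correcting for multiple testing. Before recommending one, I want PCR-confirmed deletions and native centromeric RNA at least twofold above wild type. My legend must say that essential genes were untested and weak contributors may be missing.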